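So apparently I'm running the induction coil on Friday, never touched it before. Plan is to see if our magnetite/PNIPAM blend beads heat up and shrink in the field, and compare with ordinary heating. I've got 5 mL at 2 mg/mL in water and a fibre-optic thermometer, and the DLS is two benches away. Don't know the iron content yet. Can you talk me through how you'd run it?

I'd make Friday mainly a heating test, with shrinkage as a second goal, because the beads can reswell on the way to the DLS. The comparison also needs matched heating rates, since uncrosslinked PNIPAM blends can end up much larger when heated slowly, and waiting won't erase that. Beforehand, run a stepped DLS ramp from 25 to 45 °C to find the transition, then cool and jump directly from 25 to 40 °C. Different sizes at 40 °C suggest rate matters for your beads.

Have the coil's usual operator show you the cooling water, tuning and shutdown. Remove jewellery, keep metal out of the coil, and keep anyone with a pacemaker or similar implant away.

Put 1 mL of undiluted sample in a plastic tube, insulated with foam and centred in the coil, with the fibre-optic tip mid-liquid. Log a steady baseline for two minutes, apply the field for five to ten, then record the cooling. Something like 10 to 20 kA/m at a few hundred kHz is typical, within the instrument's limits. Record both settings and do three runs from the same starting temperature. Run 1 mL of water identically first, since the coil itself can warm the tube.

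Heating may be modest, as only part of your 2 mg/mL is magnetite. If it barely beats the blank, raise the field or concentrate an aliquot about fivefold with a magnet. Starting near 30 °C also helps, because a few degrees will then cross the transition.

For shrinkage, heat to about 40 °C if you can, carry the sample in a prewarmed, insulated cuvette, and measure immediately with the DLS preset to the temperature reached. Warm an aliquot of the same concentration in a bath, using the probe to match the coil's rate through about 32 to 35 °C, and report both rates. Treat it identically, using equally warm diluent if needed, and remeasure both cold. Matching sizes are the expected result at matched rates, but the warm DLS holder also shrinks beads, so film any turbidity change in the coil as evidence of collapse there. Larger sizes after the field suggest magnetic clustering only once you've ruled out slower heating.

Save 0.5 mL for iron analysis by ICP or a colorimetric assay. You can convert the blank-corrected initial heating slopes into watts per gram of iron afterwards.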